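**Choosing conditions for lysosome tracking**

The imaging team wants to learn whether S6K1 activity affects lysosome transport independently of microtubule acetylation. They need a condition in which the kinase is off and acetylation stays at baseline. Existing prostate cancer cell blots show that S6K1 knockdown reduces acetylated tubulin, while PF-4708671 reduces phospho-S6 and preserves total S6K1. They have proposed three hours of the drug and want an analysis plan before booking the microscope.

1. Plan for reduced acetylation in the drug arm. PF-4708671 preserves S6K1 but increases its Thr389 phosphorylation, possibly removing the dephosphorylated form that maintains acetylation. The microtubule tracks may therefore change along with kinase activity.
2. Run a pilot before booking, because this effect has little evidence behind it and no standard size. Test several doses at three hours and several times at 10 µM, each against vehicle.
3. Measure phospho-S6, phospho-Thr389 and acetylated tubulin against their respective totals. Lower phospho-S6 with higher phospho-Thr389 means the compound is working.
4. Compute (acetylated/total tubulin with drug) ÷ (acetylated/total tubulin with vehicle). A value reliably below one disqualifies that condition as the baseline-acetylation arm.
5. Do not substitute starvation, since it lowers Thr389 phosphorylation and generally raises acetylation. Try kinase-dead and wild-type rescue of depleted cells, and verify that their acetylation matches, as this is not guaranteed.
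6. Blot a sister dish at every imaging session. If acetylation has shifted, a change in lysosome movement cannot be called independent of it.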